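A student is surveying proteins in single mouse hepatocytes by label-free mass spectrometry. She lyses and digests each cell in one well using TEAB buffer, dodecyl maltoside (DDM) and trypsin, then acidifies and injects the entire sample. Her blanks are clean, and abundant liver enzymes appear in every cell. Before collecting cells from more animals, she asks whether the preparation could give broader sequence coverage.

**Question 1. Which peptides is she likely to be missing, and what is the simplest remedy?**

She is probably missing most of those containing cysteine, which escape identification when disulfide-bonded or oxidized. Running more cells would repeat the same omission, while separate reduction and alkylation steps would invite losses, contamination and side reactions. She should add dithiothreitol (DTT) to the existing mix and do without the alkylating agent. Cysteines then stay reduced through digestion, and her final acid addition slows their reoxidation. Precursor counts could rise by roughly a fifth, with a smaller rise in proteins.

**Question 2. How should she prepare and search the next plate?**

She can begin with conventional, unoptimized values. She freshly combines 100 mM TEAB at pH 8.5, 1 mM DTT, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% DDM. Two proteases leave fewer sites uncut, and this little detergent can be enough. She sorts each hepatocyte into 1 µL, seals against evaporation and incubates for two hours at 50 °C. Without delay, she adds 3 µL of 0.5% TFA to reach about pH 2, chills the plate and injects from the wells.

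She must then search with cysteine unmodified. The common default of fixed carbamidomethylation assigns the wrong mass to every peptide she has just recovered.

**Question 3. How can she tell whether it works, and when is it unsuitable?**

The evidence is limited and laboratories disagree, so she needs her own control. She distributes cells of similar size among 0, 0.5, 1 and 2 mM DTT on one plate and injects them in random order. She excludes match-between-runs and multi-cell references, which blur differences. The right dose is the lowest at which cysteine precursors stop rising, provided totals and cleavage are no worse.

If none appear, she examines the search settings and then the age of the DTT. A decline over the queue suggests reoxidation, so she checks pH and waiting time. Stability in long storage is unknown. She should alkylate if the peptides will return to neutral or basic pH, and leave DTT out if she wants native disulfides.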